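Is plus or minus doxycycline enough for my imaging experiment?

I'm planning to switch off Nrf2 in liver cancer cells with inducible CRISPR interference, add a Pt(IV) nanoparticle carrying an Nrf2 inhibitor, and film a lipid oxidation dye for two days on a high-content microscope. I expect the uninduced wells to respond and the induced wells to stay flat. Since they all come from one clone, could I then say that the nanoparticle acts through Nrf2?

Flat traces wouldn't establish that, even with plenty of detector range left. Your particle releases its cargo only after reduction, and Nrf2 helps set the supply of reductants. Switching it off could change the effective dose, however closely related the cells are.

In Nrf2-knockout HepG2 cells, a cisplatin–glycyrrhetinic acid nanoparticle loses its peroxidation response while free cisplatin still works. That is probably due to slower activation, though poorer entry or the missing target could be responsible. Your knockdown is a different system, so treat this as a reason to check.

1. Put vehicle, nanoparticle and free cisplatin on one plate, with and without doxycycline. Findings vary among labs, both on the need for glutathione and on how well Nrf2-deficient cells respond to cisplatin, so you need your own comparison. Include inhibitor alone and cisplatin plus inhibitor at matched doses.

2. Plot starting signals as well as fold changes, since normalizing each well hides a raised baseline. Failure of both drugs after induction should send you looking for a ceiling or general resistance. A cisplatin response alone won't identify the cause, as it enters differently and carries no inhibitor.

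3. If only the particle fails, this step decides the matter. Collect sister plates from both conditions at several points, say 6, 24 and 48 hours. Quantify total cellular platinum, and use liquid chromatography–mass spectrometry for intact prodrug and liberated inhibitor. Don't substitute a glutathione stain. Live cells can rely on protein cysteines to reduce Pt(IV), so a bright or dim stain won't tell you the release rate.

4. Consider Nrf2 overexpression as supporting evidence, remembering that it could dampen the signal through broad antioxidant protection.

Similar uptake and release would support your interpretation, whereas a shortfall means repeating the movie at matched active-drug exposure. Seed the sister plates now, and keep the mechanism claim out until they are analyzed.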